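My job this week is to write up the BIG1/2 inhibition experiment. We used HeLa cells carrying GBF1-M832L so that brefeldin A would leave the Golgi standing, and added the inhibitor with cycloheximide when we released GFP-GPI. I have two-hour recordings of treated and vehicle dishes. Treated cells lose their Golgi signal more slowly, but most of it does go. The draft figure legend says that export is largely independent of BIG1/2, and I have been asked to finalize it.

I need to rerun both groups with and without nocodazole, using 10 µM from four hours before release onward. With BIG1/2 inhibited, microtubule-dependent tubules can still clear apparently unsorted cargo, so a modest delay may become a standstill once they are gone. Provided controls still export, I will compare treated-to-control ratios of exit time constants, or report the fraction retained if nothing declines. A block would establish a requirement in microtubule-independent export only. Before rewriting the legend, I will also check whether GFP-GPI shares tubules with co-released VSVG when microtubules are intact.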